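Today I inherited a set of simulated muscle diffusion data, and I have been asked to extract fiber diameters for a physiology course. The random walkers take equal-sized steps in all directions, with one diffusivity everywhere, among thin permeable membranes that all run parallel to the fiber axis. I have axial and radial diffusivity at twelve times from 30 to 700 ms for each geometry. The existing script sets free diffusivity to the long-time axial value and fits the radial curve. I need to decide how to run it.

I should run the script as written, with free diffusivity D0 fixed to axial diffusivity.

I would hesitate with scans of real legs. There, D0 fitted from radial data tends to fall about a tenth below the axial value, so equating them probably overstates restriction, reducing diameter and increasing permeability. I would then calibrate their ratio from free regional fits before mapping anything.

That problem requires a mismatch between diffusion along the fibers and unobstructed diffusion across them. My walkers have a single diffusivity in every direction, and no membrane blocks their travel along the axis. Axial diffusivity therefore equals D0 by construction, apart from sampling noise. Multiplying it by 0.9 would introduce an error and push the diameters upward.

That leaves me with an ordinary fitting job.

1. I will confirm that times are in ms and diffusivities are in µm²/ms, so that lengths come out in micrometers.
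2. For each geometry, I will average axial diffusivity over times above 50 ms and use the result directly as D0.
3. I will fit the random permeable barrier model to the twelve radial values, leaving membrane time scale τ and membrane density ζ free.
4. I will try several starting values and look at the residuals. Different τ and ζ pairs can draw similar curves even when D0 is right, so I want to see that the solution is stable.
5. I will calculate diameter as 2√(D0·τ)/ζ and attach an uncertainty from the fit.
6. I will compare the estimates with the membrane spacing in the simulated geometries, which gives me a direct check on recovery.

In the course handout, I will list the diameters and add one sentence explaining that motion along the fibers is unobstructed in this simulation, which is why the axial value supplies D0.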